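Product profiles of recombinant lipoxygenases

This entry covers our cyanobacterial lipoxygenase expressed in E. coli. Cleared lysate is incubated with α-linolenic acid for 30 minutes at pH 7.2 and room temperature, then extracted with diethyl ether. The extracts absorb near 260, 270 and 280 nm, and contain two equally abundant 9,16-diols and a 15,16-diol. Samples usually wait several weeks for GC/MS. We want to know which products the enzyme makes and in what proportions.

This pattern can arise when water opens a 15,16-epoxytriene. Although leukotriene A4 hydrolyzes in seconds, some of this analogue apparently survives both incubation and ether extraction. Ordinary methanol storage then slowly converts it into two 9-methoxy-16-hydroxy artifacts in equal amounts, without deliberate trapping.

1. Minimize acid, dry the extract and evaporate without heat, because intact epoxide may remain.
2. Analyze promptly, or store in about 1 mL of dry acetonitrile at −80°C under argon in amber glass. This avoids methanolysis and matters most.
3. Keep one aliquot in methanol, since a 1:1 methoxy pair growing only there indicates surviving epoxide.
4. Reduce and esterify with only brief methanol contact, to limit further adduct formation.
5. Separate on silica and run GC/MS before and after hydrogenation, because UV cannot distinguish adducts from diols. Their unhydrogenated silylated methyl esters have masses of 410 and 468, respectively.
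6. Report adducts as artifacts, but add them to the hydrolysis diols, or you will underestimate epoxide formation.

Survival is inferred from one enzyme's products and acetonitrile storage is untested, so check stored material against fresh.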